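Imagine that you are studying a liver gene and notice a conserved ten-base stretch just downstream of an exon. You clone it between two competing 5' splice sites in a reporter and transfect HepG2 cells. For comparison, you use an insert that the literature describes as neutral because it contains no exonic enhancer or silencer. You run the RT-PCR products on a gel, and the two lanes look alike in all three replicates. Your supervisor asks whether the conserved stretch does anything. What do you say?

You say that you cannot tell yet. Matching lanes could mean two inert inserts or two active ones.

Think about what that comparison insert was never checked for. Intronic regulatory motifs run five to seven bases, and there are hundreds, so ten bases can easily hold one. Placed between competing sites, they tend to suppress the site nearer the intron. If your control does that, a real suppressor seems to do nothing, and an inert sequence seems to enhance.

So how do you find zero? First, screen each control and its cloning junctions for conserved intronic elements as well as exonic enhancers and silencers. Search whole families, because a single representative can miss a match. Without a catalog, take mammalian alignments of the 400 intronic bases on either side of internal exons and count the five- to seven-base words. Flag those conserved more often than their equal-length peers, using chi-squared with Bonferroni-corrected p below 0.001.

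Second, and this is the part to remember, put six to nine unrelated controls of the same length into cells, each in triplicate. Some will pass your screen and may move splicing anyway. You only see that by comparing different sequences.

Third, divide distal product by distal plus proximal. If a control carries a motif and shifts the way that motif predicts, reclassify it and tell your readers. If it strays without explanation, keep showing it.

Fourth, compare your candidate with the average of those remaining, by t test at p below 0.01, and ask whether its effect is large beside their spread.

Finally, repeat that comparison with the most suppressive control you kept. Borderline calls may disappear.

The evidence for the usual direction rests on few controls and mostly duplicated motifs, so measure it in your own reporter and cells. And what this stretch does in the liver gene itself takes another experiment.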